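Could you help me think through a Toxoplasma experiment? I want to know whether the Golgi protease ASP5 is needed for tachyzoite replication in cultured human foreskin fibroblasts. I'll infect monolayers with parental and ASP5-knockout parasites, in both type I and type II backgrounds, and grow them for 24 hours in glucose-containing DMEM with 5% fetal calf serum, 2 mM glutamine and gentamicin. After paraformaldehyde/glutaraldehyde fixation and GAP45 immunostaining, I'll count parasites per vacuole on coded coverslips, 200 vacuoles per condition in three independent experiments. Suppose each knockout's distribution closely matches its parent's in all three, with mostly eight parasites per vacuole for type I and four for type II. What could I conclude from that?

You could conclude that ASP5 is not needed for normal tachyzoite replication over the first 24 hours in these fibroblasts, in either background. Eight parasites per vacuole represents three divisions and four represents two, which fits the usual faster growth of type I. A substantial slowing would have shifted the knockout towards smaller vacuoles, and blinded counts of 200 vacuoles in three experiments should reveal that.

Could the medium be covering for a weakness? ASP5 processes dense granule proteins that act at the vacuole and in the host cell, so a role in nutrient acquisition is conceivable. But that would matter if you were claiming that ASP5 is dispensable during starvation or in an animal. DMEM with glucose, glutamine and 5% serum is an ordinary culture condition, and it is the setting your question concerns. If the knockout obtains enough there to divide on schedule, it does not need ASP5 to do so.

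Your reading holds: deleting ASP5 causes no detectable intracellular replication defect in type I or type II tachyzoites under standard culture conditions.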